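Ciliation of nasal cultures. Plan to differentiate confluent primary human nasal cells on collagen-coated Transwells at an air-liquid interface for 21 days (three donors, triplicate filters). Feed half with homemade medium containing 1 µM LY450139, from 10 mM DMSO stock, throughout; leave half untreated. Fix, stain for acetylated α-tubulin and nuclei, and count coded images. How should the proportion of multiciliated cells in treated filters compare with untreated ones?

LY450139 (semagacestat) inhibits γ-secretase, which is needed to release the active intracellular domain of Notch. In differentiating airway epithelium, Notch signalling steers progenitors towards secretory fates, while cells with little Notch activity switch on the multiciliation programme, including MCIDAS and FOXJ1. A concentration of 1 µM is well above that usually needed to inhibit Notch cleavage in cells, and continuous feeding covers the period when these fates are chosen.

The treated filters also receive DMSO for three weeks, which the untreated ones do not. Could the solvent account for a difference? Diluting 10 mM stock to 1 µM is a 10,000-fold dilution, leaving 0.01% DMSO. That is a tenth of the 0.1% routinely used as a vehicle, and roughly a hundredth of the levels used to push cells to differentiate. It does not build up across medium changes, so it is very unlikely to shift cell fate appreciably beside a Notch block.

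Baseline ciliation will vary between donors and may still be incomplete at day 21. Score cells with apical tufts as a fraction of nuclei, average the triplicate filters and compare conditions within each donor. The size of the response will vary, but its direction should be consistent.

Treated filters should have a clearly higher proportion of multiciliated cells than untreated ones, at the expense of secretory cells.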